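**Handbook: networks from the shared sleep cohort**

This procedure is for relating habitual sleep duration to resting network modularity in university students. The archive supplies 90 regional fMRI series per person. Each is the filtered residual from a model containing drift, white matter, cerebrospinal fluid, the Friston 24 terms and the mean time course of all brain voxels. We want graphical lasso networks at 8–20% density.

1. **Read the archive's nuisance model.** In young adults with 90 regions, graphical lasso at about 5–25% density yields global metrics tied to head motion when the global signal is left in, even after Friston correction. Regressing it out first weakens the tie. The mean of all brain voxels is that signal, so these files have already had the treatment.

2. **Use the series as supplied.** The voxel mean works whether it was removed before or after filtering. There is no need for a second pass with the region mean, or for an extra node.

3. **Fit graphical lasso.** Adjust each student's penalty to reach 8–20% density in 2% steps, so that people are compared at equal edge counts.

4. **Calculate modularity and relate it to sleep duration.** Include its correlation with mean framewise displacement in the usual quality summary, so readers can see any remaining dependence.

5. **Describe the preprocessing.** State that the archive removed the global signal, and proceed with the sleep analysis on the released files.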